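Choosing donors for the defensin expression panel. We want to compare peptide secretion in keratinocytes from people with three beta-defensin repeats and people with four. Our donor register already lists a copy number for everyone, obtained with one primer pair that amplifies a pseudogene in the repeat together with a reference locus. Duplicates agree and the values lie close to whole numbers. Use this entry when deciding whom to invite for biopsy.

1. Read each registered three as "3 detected, 4 not excluded", and each four likewise. A primer-site variant, especially likely in a pseudogene, can hide one whole copy.
2. Retype every candidate by multiplex ligation-dependent probe amplification, or about three paralog ratio tests with non-overlapping primers and different references. Include the cleanest calls, because a hidden copy leaves duplicates and clustering perfect.
3. Assign groups only when independent markers agree. Otherwise, four-copy donors can enter the three-copy group and blur the comparison.
4. Investigate disagreements before assigning those donors. Averaging or adding a copy by guesswork would conceal the problem.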